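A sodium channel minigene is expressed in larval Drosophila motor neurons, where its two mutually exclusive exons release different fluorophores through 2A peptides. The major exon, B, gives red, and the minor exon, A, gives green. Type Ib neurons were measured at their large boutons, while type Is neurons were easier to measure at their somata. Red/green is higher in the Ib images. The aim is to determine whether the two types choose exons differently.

Start with what produces a measurement. On a log2 scale, the observed B/A ratio is y1 = n + p + e. Here n is the neuron's somatic molar ratio, p is any shift at the imaged location, and e is red's detection advantage there.

Subtracting Is somata from Ib boutons leaves the desired difference in n mixed with p and any change in e. Free diffusion does not guarantee that p is zero. Terminals can lean further toward the major exon, which alone could explain these images. That tendency is known for only one gene, so p must be measured.

Exchanging the fluorophores reverses only the color term, giving y2 = n + p − e. It follows that (y1 + y2)/2 = n + p, while (y1 − y2)/2 = e.

The design follows directly. Image both compartments of both types with both constructs, using fixed settings and animals as replicates. Compare the half-sums soma with soma and terminal with terminal. Within a type, the terminal half-sum minus the somatic half-sum estimates p.

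Stray light from neighboring somata can survive this algebra, as can background error, so repeat with sparser expression and different background estimates.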